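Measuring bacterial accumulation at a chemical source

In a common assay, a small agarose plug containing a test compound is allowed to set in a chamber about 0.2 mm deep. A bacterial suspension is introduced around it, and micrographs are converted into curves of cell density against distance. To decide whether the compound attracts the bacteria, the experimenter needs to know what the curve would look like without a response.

The proper baseline comes from cells that swim but do not respond. Use the test strain with a buffer-only plug, and a motile receptor mutant with the compound.

Non-swimmers might seem a simpler choice, but their expected profile is an empty band followed by a plateau. Incoming suspension, however well mixed, probably fails to displace the liquid against the gel. Crossing a layer of width w takes about w²/(2D), where D is the diffusion coefficient. For an illustrative 50 µm, this means seconds for swimmers and nearly two hours for non-swimmers. The resulting vacancy can resemble repulsion, and dividing by it inflates attraction.

Record all conditions at one time, 15 to 30 minutes after loading. Bin cells at intervals of 10 µm or less from the gel boundary, express each bin as a fraction of the distant plateau, and divide by the corresponding swimming control.

Evidence for the band comes from a single chamber design, so check other apparatus by loading non-swimmers around plain buffer agarose.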